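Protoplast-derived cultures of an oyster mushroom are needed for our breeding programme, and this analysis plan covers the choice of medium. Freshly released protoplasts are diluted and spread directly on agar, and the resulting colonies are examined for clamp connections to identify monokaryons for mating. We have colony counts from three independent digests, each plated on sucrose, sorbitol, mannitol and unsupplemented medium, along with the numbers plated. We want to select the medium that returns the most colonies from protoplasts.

Select the sugar with the highest percent regeneration. For each digest and medium, calculate 100 × (colonies with osmoticum − colonies without) / protoplasts plated, using equal inputs. The subtraction removes growth from hyphal fragments and other cells that survive without osmotic support. Compare media within each digest, then report the mean and spread across digests. If the leading media are indistinguishable, use the cheaper or more convenient one.

This ranking would be an unsafe guide if it were used to choose the buffer for PEG-mediated transformation. There, the sugar that best supports regrowth can yield almost no transformants, so sugars must be compared across PEG concentrations by transformant count. Our protoplasts go straight from dilution to agar, with no DNA delivery step, and regenerated colonies are themselves the desired product. The counts in hand therefore measure the right outcome, and no further buffer screen is needed.

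We will prepare the production plates with the selected sugar, pick well-separated colonies, and retain those without clamp connections for mating tests.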